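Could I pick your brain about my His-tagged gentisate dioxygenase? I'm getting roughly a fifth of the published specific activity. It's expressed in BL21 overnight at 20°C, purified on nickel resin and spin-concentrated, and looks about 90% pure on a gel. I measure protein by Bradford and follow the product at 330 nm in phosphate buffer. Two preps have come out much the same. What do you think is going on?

My best bet is that most of your enzyme lacks active iron. Gentisate dioxygenase needs Fe(II), which is easily lost or oxidised during nickel purification, leaving protein that looks perfect on a gel.

To test this, incubate an aliquot with 100 µM freshly dissolved ferrous ammonium sulfate and 1 mM ascorbate in 50 mM MOPS or HEPES, pH 7 to 7.5, for 30 minutes on ice. Keep the protein around 10 to 20 µM, and avoid phosphate here because it promotes iron oxidation and precipitation. Dilute into your assay alongside untreated enzyme and an iron/ascorbate blank. A severalfold jump gives you the answer.

Here is how I would rank the causes and deal with each:

1. The iron is missing or oxidised. If the test works, reactivate just before assaying, and check whether the published value came from reactivated enzyme. Partial rescue could mean nickel occupies some sites, in which case try a Strep tag or ion exchange purification.

2. Your assay differs from the paper's. Match pH, temperature and the extinction coefficient, about 10,800 per molar per centimetre for maleylpyruvate. Use air-saturated buffer and fresh gentisate, trying 0.1 to 1 mM to catch subsaturation or substrate inhibition. Take the earliest linear rate, since these enzymes can inactivate during turnover.

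3. Activity is being lost during handling. Compare total units in lysate and eluate, then specific activity before and after concentration. If it falls, desalt promptly into buffer with 10% glycerol, concentrate less, and assay that day.

4. Bradford is overestimating the protein. Check A280 after desalting, using the calculated extinction coefficient. This could contribute, but is unlikely to explain fivefold.

If none of these closes the gap, cleave or move the tag and check assembly by gel filtration. Also, if the published figure is for a different homolog, yours may simply be slower.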